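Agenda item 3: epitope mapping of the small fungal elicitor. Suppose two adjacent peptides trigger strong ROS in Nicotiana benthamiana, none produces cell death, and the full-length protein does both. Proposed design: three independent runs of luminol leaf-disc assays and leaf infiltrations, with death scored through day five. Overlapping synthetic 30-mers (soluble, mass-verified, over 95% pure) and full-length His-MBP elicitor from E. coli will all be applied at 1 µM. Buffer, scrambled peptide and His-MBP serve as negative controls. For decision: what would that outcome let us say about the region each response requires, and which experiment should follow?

The peptides start out soluble, pure and of the right mass, so poor synthesis is an unlikely explanation for inactivity. The recombinant protein could carry bacterial elicitors, but His-MBP controls for much of that, and synthetic peptides giving ROS independently support recognition of the fungal sequence. Two adjacent positives point to their overlap.

What happens to a peptide after application? In the disc assay, it reaches cut tissue from a surrounding reservoir and triggers ROS within minutes. After infiltration, a single small dose sits in a protease-rich apoplast, where it can be cleaved, adsorbed to walls or taken up. An unstructured 30-mer may disappear quickly, while a folded protein fused to MBP may persist much longer. Equal starting concentrations of 1 µM therefore do not ensure equal exposure.

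Would that matter? Cell death can require sustained signalling, so one epitope could give both responses in a durable protein and only ROS as a fleeting peptide. A requirement for another region or a folded surface predicts the same result. Neither the negative controls nor three repeats separate these explanations, and scoring through day five cannot help if the peptide vanished on day one.

The outcome would thus show that each active 30-mer is sufficient for ROS, probably through the shared sequence. It would not establish that this sequence is necessary in the protein, or that death requires anything beyond it.

The follow-up should supply the region continuously. Transiently express the stretch spanning both peptides as a secreted, tagged carrier fusion, alongside full-length elicitor, elicitor with the overlap mutated and carrier alone, and confirm intact accumulation by immunoblotting apoplastic fluid. If the fragment kills, one region suffices for both responses. If it accumulates comparably without killing while the full-length protein kills, additional sequence or structure is implicated, and the mutant tests whether the overlap is also needed. If it fails to accumulate, change the carrier before interpreting the negative. Until then, minute the cell death determinant as unmapped.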